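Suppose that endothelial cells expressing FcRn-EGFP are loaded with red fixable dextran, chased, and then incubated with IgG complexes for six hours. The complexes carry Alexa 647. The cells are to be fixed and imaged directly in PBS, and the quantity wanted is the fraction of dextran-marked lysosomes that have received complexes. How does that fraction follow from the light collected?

A label reports its location only if it still fluoresces there. Receptor-GFP can be undetectable in fixed, ligand-containing lysosomes, so a question about receptor delivery would call for neutral permeabilization and LAMP-1 staining.

Here, however, the signal being scored comes from Alexa 647 on the ligand. That dye tolerates acid and proteases, so arrival in a lysosome leaves it fluorescent. It follows that fixation alone is sufficient.

Outline the dextran-positive lysosomes, subtract the far-red background, and divide the number containing Alexa 647 by the total number outlined.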